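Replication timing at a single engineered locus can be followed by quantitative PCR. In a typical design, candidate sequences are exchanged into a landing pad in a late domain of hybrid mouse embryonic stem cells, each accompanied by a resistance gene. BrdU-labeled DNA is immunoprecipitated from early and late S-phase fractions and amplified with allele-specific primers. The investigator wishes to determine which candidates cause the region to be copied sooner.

The usual first attempt pairs each candidate with a stock mouse PGK marker and compares the result with unmodified cells. However, mouse PGK alone can advance the surrounding domain. Because this is a real change in replication, PCR is as vulnerable as sequencing.

The most useful precaution is to express the marker from human PGK, with its identity established by sequence. It provides drug resistance while seldom disturbing timing. Its transcript must be compact and terminated, and should not lead into a long gene, where human PGK can also cause an advance. Elongation is the probable mechanism, although no safe length threshold is known.

At several amplicons across the domain, determine log2(early/late) for both alleles in independent cultures. Subtract the unmodified allele's value from the modified allele's, and then subtract the corresponding parental difference.

Since the promoter ranking may vary with site and construct, include an exchange carrying only the marker. A shift beyond replicate scatter calls for redesign or excision, while an important null deserves multi-fraction Repli-seq. Finally, assess readthrough by allele-resolved nascent RNA sequencing, and reassay without the marker any candidate that raises transcription.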